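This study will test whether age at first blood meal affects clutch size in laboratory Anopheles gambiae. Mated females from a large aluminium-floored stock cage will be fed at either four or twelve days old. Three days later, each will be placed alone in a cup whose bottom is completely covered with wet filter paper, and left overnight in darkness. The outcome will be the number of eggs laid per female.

Paper counts will be taken as the number of eggs laid that night. We considered whether they could be incomplete, since this species often leaves eggs on the reflective aluminium floor of a large cage when its dish is unlit. Collections of that kind warrant a floor inspection and, where eggs are being lost, a trial of dim light on the dish. Here, laying takes place in cups in which the entire floor is the collecting surface. An egg dropped anywhere on the bottom enters the count.

Each paper will be examined to its edges under a dissecting microscope by someone unaware of the age group. We will report the proportion of females that lay, and compare clutch sizes among layers by negative binomial regression, with age group and rearing batch as predictors. The age effect will be given as a ratio of means with a 95% confidence interval.

Collection will proceed in darkness, and the counts will be analysed without adjustment for stray eggs.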